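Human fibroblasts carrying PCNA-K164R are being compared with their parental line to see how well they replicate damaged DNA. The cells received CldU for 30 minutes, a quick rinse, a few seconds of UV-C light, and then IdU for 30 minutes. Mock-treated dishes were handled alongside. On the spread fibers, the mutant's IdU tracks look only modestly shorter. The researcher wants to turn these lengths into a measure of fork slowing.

Track length equals average fork speed multiplied by labeling time, so each track reflects the damage present during its pulse. A drug needing activation, such as illudin S, acts with a lag and calls for about three drug-free hours before IdU.

Here the agent is ultraviolet light, whose lesions form immediately. They are already present when IdU arrives, so consecutive pulses are correct, and touching tracks report one fork before and after damage. Therefore:

IdU length / CldU length = (speed after × 30) / (speed before × 30) = fraction of speed retained.

Calculate this per fiber, and compare each genotype with its mock control.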